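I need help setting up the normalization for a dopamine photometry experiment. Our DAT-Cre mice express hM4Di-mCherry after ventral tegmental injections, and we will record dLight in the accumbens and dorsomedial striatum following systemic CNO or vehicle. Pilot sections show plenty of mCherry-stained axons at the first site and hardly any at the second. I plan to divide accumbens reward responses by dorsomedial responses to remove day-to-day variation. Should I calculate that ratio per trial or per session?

Hold off on either ratio, because both assume that CNO leaves dorsomedial release unchanged. Sparse hM4Di-mCherry staining shows little detectable receptor at that site. Transduced neurons may still innervate it, and inhibiting their cell bodies could lower your denominator. If both responses fell by the same fraction, the ratio would show no effect at all.

First, map the projections with unfused mCherry, matching serotype, promoter, titer, volume, coordinates and expression time. Verify comparable midbrain labeling, including any nigral spread, and stain and image both sets of striatal sections alike. Regard any extra territory as potentially affected. Support for this discrepancy is qualitative, so you cannot adjust for it numerically.

Then test the proposed reference directly. Compare dorsomedial reward responses under CNO and vehicle in the same mice, in counterbalanced order. Anatomy alone cannot show whether release changes.

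Make the primary analysis CNO versus vehicle at each site separately. Consider a dorsomedial reference only if the confidence interval for its drug effect excludes any change large enough to matter.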